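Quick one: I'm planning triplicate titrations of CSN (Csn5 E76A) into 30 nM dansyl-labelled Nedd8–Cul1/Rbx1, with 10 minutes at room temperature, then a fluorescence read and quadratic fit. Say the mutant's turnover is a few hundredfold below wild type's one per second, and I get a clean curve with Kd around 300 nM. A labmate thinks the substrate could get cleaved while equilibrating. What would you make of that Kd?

Let's put the leftover activity on the same clock as the incubation. A few hundredfold below one per second is roughly 0.003 per second, so bound substrate has a half-life of about four minutes. We are waiting ten, and over most of the curve the enzyme is in excess, so a single turnover is enough to consume the substrate.

The fraction cleaved is roughly 1 − exp(−rate × occupancy × time). If the substrate Kd really were 300 nM, we'd lose about 60% at the midpoint and about 85% near saturation. If it binds much more tightly, we'd lose about 85% at nearly every point where CSN comfortably exceeds 30 nM. Cleavage would need to be some twenty times slower to keep losses below 10%, so your labmate is right.

Would that error cancel? Our fit assumes that every tube contains the same labelled species, but tubes with more CSN contain more product, and a no-CSN baseline contains none. With the dansyl on Cul1, the product stays fluorescent and can still bind CSN, so we can get a smooth, reproducible curve largely describing deneddylated Cul1/Rbx1. If the dye is on Nedd8, the signal would instead partly track its release. Neither case gives us the substrate's equilibrium constant.

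We should treat 300 nM as an apparent value, probably dominated by product binding, with the neddylated substrate plausibly binding much more tightly. We can confirm this by quenching the ten-minute mixtures in SDS and looking for loss of the Nedd8–Cul1 band, and by titrating unneddylated Cul1/Rbx1 alongside. For the substrate Kd, we should either measure binding within seconds by stopped flow or use a more inactive variant such as Csn5 H138A, verifying that the conjugate survives and remembering that the resulting affinity belongs to that mutant.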